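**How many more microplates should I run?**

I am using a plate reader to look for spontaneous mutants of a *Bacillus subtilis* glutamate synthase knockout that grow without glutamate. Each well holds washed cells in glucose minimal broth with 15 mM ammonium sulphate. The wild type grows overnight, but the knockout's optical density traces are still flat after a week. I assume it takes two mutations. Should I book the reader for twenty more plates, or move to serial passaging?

**Best answer:** Raise the ammonium before doing either. Your broth suits the efficient native pathway. The available bypass, aspartase running backwards followed by aspartate transaminase, needs several times more ammonium, so a well could contain a useful mutant and still read flat.

Multiplying two mutation frequencies also misleads here. Suppressors usually lose the aspartase repressor AnsR, and although fumarase loss helps further, many manage without it.

1. Divide a plate among four glucose media: your current broth, broth with ammonium sulphate raised to 134 mM (268 mM ammonium), your current broth plus 74 mM urea, and broth with both changes. The combination is the best bet. These amounts come from agar selections, so treat them as starting points in liquid. Include wild-type and blank wells for each.
2. Distribute about 10⁷ washed cells per medium across replicate wells. Incubate at 37°C with good aeration for at least eight days, guarding against evaporation.
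3. Streak out both early and late positive wells. Add glucose to any LB, since fumarase mutants grow poorly without it.
4. Sequence purified clones and inspect read depth, because late isolates can carry amplifications.
5. Rebuild the mutations singly and together, then measure growth rates beside the wild type over about 0–300 mM ammonium. A fully rebuilt strain may grow in your old broth even though that broth cannot select it from the parent.
6. Repeat the productive selection with the aspartase gene also deleted. If positive wells disappear, the suppressors depend on that route under those conditions.

Extra nitrogen may also let the parent divide a little and accumulate mutations, but that explanation is inferred. You can check for a salt effect with an osmotically matched control. If every well stays flat, report the concentrations tested, and consider toxicity or another limiting step.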